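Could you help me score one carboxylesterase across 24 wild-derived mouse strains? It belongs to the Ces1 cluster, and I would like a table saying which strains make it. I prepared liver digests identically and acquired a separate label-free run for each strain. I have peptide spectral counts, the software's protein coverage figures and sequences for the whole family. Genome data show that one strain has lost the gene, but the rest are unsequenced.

Judge each strain on both the spread and the strength of peptides exclusive to this enzyme. Strains without the gene can yield several such peptides, so accepting two may overcall presence, and insisting on zero may never establish absence.

1. Discard peptides matching any other family member, and map the rest onto the mature protein.
2. Count the residues they cover in at least one strain. Each strain's coverage is 100 × its covered residues / that total. The software's figure usually includes shared peptides.
3. Pick non-overlapping exclusive peptides along the region, compare each across strains, and plot their mean count against coverage.
4. Put cutoffs in the gap between groups, using your deletion strain to gauge background. Strong, nearly complete signal is present, and faint, patchy signal is probably absent. Leave other patterns unresolved, and report abundance if there is no gap.
5. Check that an abundant relative expected in every strain stays steady, which guards against poor runs.

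Sequence representative strains, because this test's error rates are unknown and very low expression can resemble gene loss.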